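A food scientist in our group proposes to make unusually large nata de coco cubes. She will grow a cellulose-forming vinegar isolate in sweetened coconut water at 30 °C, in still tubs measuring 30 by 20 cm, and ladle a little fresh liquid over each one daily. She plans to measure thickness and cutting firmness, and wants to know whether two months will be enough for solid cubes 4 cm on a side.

Thickness in a still culture comes from cellulose laid down near the air, and a ruler gives a reading whether that cellulose forms one body or many. With Komagataeibacter xylinus in Hestrin-Schramm medium at 28 °C, a daily top-up as shallow as 1 mm submerges the floating pellicle, and the height builds up as unattached sheets. Fixing mesh at the initial surface turns that outcome into one cohesive slab. If her tubs form layers in the same way, the cubes will slip apart under the knife.

It remains unsettled how far this extends to other isolates, coconut water or 30 °C, so she should begin with the known arrangement and check it early.

1. Obtain food-grade stainless steel mesh with holes about 1 mm wide. In the known system, cellulose enters these holes and still peels away. It doesn't attach to 0.18 mm mesh, and 2 mm mesh makes for a harder, more wasteful harvest.
2. Brace the sterilised mesh at the surface of the inoculated coconut water before a skin forms, and leave it at that height. This matters more than anything else in the plan.
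3. Once the first pellicle has formed in the mesh, add a measured 60 mL from above daily. Over 600 square centimetres, that is a depth of 1 mm.
4. After about two weeks, cut through the pellicle in a spare tub and push sideways at the cut to see whether any layers slide.
5. Budget provisionally for a little under 1 mm of growth a day. At that pace, two months would be enough for 4 cm, and 8 cm of headspace would accommodate the run.
6. Peel off the finished slabs, then cube them and test firmness.

The recommendation is to fit the mesh from the outset and continue to the full two months if the two-week sample holds together.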